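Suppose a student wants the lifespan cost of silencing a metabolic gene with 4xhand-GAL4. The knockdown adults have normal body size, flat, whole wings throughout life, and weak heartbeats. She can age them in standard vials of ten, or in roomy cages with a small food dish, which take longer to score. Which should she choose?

Her design identifies a tissue by one gene's expression. Such labels can include other tissues, whose failures are then blamed on the target.

Indeed, silencing Stim or Orai with this driver exaggerates the cardiac lifespan deficit about 2.5-fold. The wings blister or tear, probably because their accessory pumps also express hand, and probably catch on food and walls. Those experiments call for wing removal in every group.

That hazard requires damaged wings, however, and hers stay normal. Cages offer no advantage on this score, so she should choose vials and leave the flies intact. She can count age from eclosion, transfer every three days at 25 °C, and compare median survival with controls in at least three cohorts of about 30.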